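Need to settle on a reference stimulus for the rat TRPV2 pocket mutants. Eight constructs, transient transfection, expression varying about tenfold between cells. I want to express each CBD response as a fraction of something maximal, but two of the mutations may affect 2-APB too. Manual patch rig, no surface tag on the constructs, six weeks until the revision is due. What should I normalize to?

I'd use CBD current density (pA/pF) as the main measure, with same-cell 2-APB normalization as support for constructs where 2-APB sensitivity is intact. No agonist is guaranteed to be maximal across pocket mutants.

Spend the first week comparing 2-APB curves (roughly 0.1 to 3 mM) for wild type and the two suspects. If they match, apply CBD and then 3 mM 2-APB throughout, with fixed timing because TRPV2 sensitizes. If they shift, try CBD plus 2-APB, calling it maximal only if raising the concentrations adds no current.

Aim for 10 to 15 cells per construct across three transfections, with same-day wild type, and analyze log current densities. Add CBD EC50s where curves plateau, since these are largely independent of expression. For weak responders, surface biotinylation with a TRPV2 antibody checks trafficking without a tag.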